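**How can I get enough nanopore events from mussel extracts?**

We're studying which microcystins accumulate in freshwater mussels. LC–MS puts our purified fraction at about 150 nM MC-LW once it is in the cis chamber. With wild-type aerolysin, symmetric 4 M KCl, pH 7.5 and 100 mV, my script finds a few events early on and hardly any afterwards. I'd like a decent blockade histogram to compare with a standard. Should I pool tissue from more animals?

Dilute your fraction at least sixfold with recording buffer, so that MC-LW is at 25 nM or less, and start again with an open pore. Then raise the voltage to 160 mV, since this congener leaves very slowly at 100 mV.

Aerolysin traps MC-LW so effectively that even 50 nM can give blockades with a second level that often won't clear. Your script probably needs a return to baseline to register an event, so a plugged pore looks like an empty sample. Pooling tissue to strengthen the extract would aggravate that.

You can check this in the files you already have. Plot the current during the quiet period. If it sits well below the open level, the pore was occupied.

After diluting, accept a slow trickle of single-level events, even under one per second, and accumulate more than 500 using at least three pores. Run your standard at the same voltage. The 25 nM figure hasn't been validated for mussel material, so if sticking continues, dilute further and test an extract from uncontaminated mussels.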